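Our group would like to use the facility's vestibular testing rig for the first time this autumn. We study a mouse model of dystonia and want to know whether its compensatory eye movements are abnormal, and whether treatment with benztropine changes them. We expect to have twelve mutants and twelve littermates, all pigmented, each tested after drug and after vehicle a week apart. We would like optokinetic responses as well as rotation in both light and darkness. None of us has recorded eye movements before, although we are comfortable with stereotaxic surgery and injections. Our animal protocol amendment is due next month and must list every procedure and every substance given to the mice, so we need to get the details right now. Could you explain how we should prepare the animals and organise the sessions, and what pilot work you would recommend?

Plan on a headpost and head-fixed recording, but settle the tracking method first. Video tracking in darkness normally needs pilocarpine or physostigmine drops to keep the pupil small. Benztropine is antimuscarinic and opposes both, so tracking may fail specifically on drug days. Plan to add brimonidine 0.2%/timolol 0.5% (Combigan) to pilocarpine, since brimonidine reduces adrenergic drive to the dilator. Give both in every session, including vehicle.

The combination is unproven with benztropine, and absorbed drops could sedate, slow the heart or affect the dystonia. Start with 1 to 2 μL of Combigan at injection and the same volume of 1 to 2% pilocarpine five minutes later, wicking away excess. Pilot two or three mice per genotype on benztropine and vehicle, checking pupil visibility, calibration, sedation and tolerance of restraint. On vehicle, compare gain against pilocarpine alone. If video fails, use a small subconjunctival magnet and head-mounted sensor, which work regardless of pupil size. Ask the facility now whether it can support this.

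In the amendment, include both methods, pilot animals, headpost surgery, restraint, rotation, visual stimulation and repeat sessions. List benztropine with a dose range, vehicle, pilocarpine, brimonidine/timolol, anaesthetic, analgesics, local anaesthetics, antiseptic, fluids, eye lubricant, antibiotic ointment, cement, adhesive and implants.

Allow a week after surgery, then habituate over three days. Calibrate before dosing, correct for pupil size, and start recording at a fixed interval, around 30 minutes after injection. Test optokinetic responses, rotation in darkness and rotation in light at about 0.2 to 1 Hz and 5 degrees amplitude, finishing within 40 minutes. Counterbalance treatment order within genotype, keep time of day constant and analyse blind.

Also record a minute with everything stationary, because spontaneous eye movements in the mutants could distort your gain estimates.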